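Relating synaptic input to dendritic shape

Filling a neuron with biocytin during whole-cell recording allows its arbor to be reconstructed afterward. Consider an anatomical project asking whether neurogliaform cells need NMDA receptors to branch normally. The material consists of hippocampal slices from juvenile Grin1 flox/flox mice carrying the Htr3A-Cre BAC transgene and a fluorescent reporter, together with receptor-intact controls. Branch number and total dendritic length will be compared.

Every reconstruction needs its own physiological classification. Under GABA blockade, divide the isolated NMDA peak (+50 mV) by the AMPA peak (−70 mV), using one stimulus strength. Compare arbors below the matched control minimum, about 1, with those of escaping neighbors above it.

Fluorescence alone would blur the anatomy, since roughly half the labeled cells exceed that boundary and just a quarter lose the current entirely. Waiting until the third week does not help. These estimates rest on limited evidence, and the same allele is almost fully inactivated under Nkx2.1-Cre, so pilot each driver before tracing.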